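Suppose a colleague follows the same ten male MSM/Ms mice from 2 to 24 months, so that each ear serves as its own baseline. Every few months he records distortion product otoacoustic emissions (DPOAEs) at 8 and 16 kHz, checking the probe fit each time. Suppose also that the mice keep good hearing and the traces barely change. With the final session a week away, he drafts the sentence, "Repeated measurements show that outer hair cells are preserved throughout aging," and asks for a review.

The recordings support maintained emissions, but the sentence claims surviving cells. Following each ear removes differences between animals without changing what a DPOAE measures, which is activity summed over a stretch of cochlea. Two-year-old males of this strain can have nearly youthful emissions at these very frequencies with roughly half to three quarters of the corresponding outer hair cells missing. The explanation is still open.

The most valuable thing he can do is save the ears next week.

1. He should fix the cochleae after the last recording. He also needs 2-month-old MSM/Ms males as a reference, because his own animals' starting counts are unavailable and other strains start with different numbers. Separate groups at 10 and 18 months would show the time course.
2. He should label the tissue with 5 μg/mL anti-myosin VI antibody and 4 units/mL phalloidin.
3. He should examine sites 0.4, 1.0, 2.0 and 4.3 mm from the apex, which nominally serve 4, 8, 16 and 32 kHz. The base alone could look reassuring despite apical loss.
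4. He should count inner and outer hair cells separately across 100 μm per site.
5. He should express each count as 100 × count / the young mean for that site.
6. He should pair each ear's survival with its own amplitude change at 8 and 16 kHz, without discarding sparse regions because the traces were flat.

This adds a few days. It shows which cells are present, though not whether they function.

These ears can also test his screen if he records about five old and five young animals at both usual and lower levels. Whether lower levels uncover loss is not established. Should counts and amplitudes drop together, he can screen with occasional counts. Should only counts drop, he needs histology, and should neither drop, he has not tested sensitivity.

Until he has counts, the sentence should read, "DPOAEs were maintained under the conditions tested, but substantial outer hair cell loss cannot be excluded."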